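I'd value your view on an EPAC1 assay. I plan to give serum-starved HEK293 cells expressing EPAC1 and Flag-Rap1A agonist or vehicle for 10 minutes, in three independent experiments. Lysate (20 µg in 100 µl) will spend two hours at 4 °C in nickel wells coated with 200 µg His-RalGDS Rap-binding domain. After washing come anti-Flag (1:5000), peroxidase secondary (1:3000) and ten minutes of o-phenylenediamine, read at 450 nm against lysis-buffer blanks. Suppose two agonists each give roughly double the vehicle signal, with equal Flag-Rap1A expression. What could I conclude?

A Rap1A molecule in a starved cell is mostly bound to GDP. Ten minutes of agonist allows EPAC1 to load it with GTP, after which it must keep that nucleotide through lysis and two hours in the well. Hydrolysis during this wait could erase the response, but Rap1 lacks the catalytic glutamine of Ras and hydrolyses GTP very slowly by itself. Cold and dilution slow its GTPase-activating proteins, and binding to RalGDS shields it further. Fresh loading after lysis is likewise limited by cold and dilution, given ordinary magnesium-containing buffer. Any loss should affect treated and vehicle samples similarly and is unlikely to create a doubling.

Once captured, Rap1A faces washes and antibody incubations, during which some will dissociate. The densely coated surface favours rebinding, and all wells receive the same handling. Buffer blanks leave nonspecific lysate binding in both readings, which would tend to understate the fold change. Reading unstopped o-phenylenediamine at 450 nm is appropriate.

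The molecule could also have received its GTP through another exchange factor in the cell. Overexpressed EPAC1 is the likeliest route for compounds directed at it, although cells lacking the EPAC1 construct would be needed to establish that dependence.

The supported conclusion is that both agonists increase active, GTP-bound Flag-Rap1A in these cells, giving about twice the vehicle signal, consistent with EPAC1 activation and not explained by expression differences. Their responses are similar at the concentrations tested, while ranking their potency would require dose–response curves.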